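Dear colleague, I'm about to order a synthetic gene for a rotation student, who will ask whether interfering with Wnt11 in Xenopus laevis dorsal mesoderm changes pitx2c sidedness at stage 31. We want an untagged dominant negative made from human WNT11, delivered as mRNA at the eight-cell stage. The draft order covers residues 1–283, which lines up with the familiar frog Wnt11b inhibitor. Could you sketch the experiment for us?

Change the order to residues 1–271, followed directly by a stop codon. As mRNA in Xenopus, that form roughly equals the frog inhibitor, whereas human 283 is weak enough to give a misleading negative. Leave your frog positive control at 282 residues, because the same trim weakens it.

Inject 7–8 nl of 70 ng/µl mRNA per side, with full-length WNT11 and delivery controls in sibling groups. Classify pitx2c as left, right, bilateral or absent. Excess Wnt11 mainly gives bilateral staining, so have your student judge inhibition by the rise in absent staining.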